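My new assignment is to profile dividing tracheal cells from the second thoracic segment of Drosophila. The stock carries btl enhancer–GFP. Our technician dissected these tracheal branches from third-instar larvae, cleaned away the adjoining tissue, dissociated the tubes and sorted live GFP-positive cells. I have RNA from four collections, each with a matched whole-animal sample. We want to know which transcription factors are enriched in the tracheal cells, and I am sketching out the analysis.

A sorter collects any sufficiently fluorescent cell it is given, regardless of the organ it came from. What matters is therefore which labelled tissues enter the suspension. With whole embryos, btl is a poor sole label, because amnioserosa, lateral ectoderm, endoderm and midline fluoresce along with trachea. The result is a mixture that a midline correction cannot make tracheal.

Our suspension, though, was made from cleaned larval tracheal tubes. Gut, epidermis and nerve cord stayed in the dissecting dish, and the amnioserosa disappeared before hatching. The tissue was already chosen by its anatomy, and GFP only had to help pick its cells out from debris and stray unlabelled material. I have no reason to look for another enhancer or add a second colour.

I will go ahead with the ordinary analysis. I will check RNA quality, prepare all the libraries together, confirm that replicates agree and test sorted cells against their matched whole animals. Then I will rank the significantly enriched transcription factors and report them as enriched in these tracheal cells.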